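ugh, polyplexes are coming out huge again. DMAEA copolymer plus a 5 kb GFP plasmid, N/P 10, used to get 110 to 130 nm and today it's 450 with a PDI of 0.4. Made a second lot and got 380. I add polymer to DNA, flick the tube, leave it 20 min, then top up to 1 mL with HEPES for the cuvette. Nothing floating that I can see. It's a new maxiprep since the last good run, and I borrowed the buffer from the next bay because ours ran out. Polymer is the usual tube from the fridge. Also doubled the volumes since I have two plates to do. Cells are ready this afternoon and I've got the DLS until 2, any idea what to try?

My first bet is the borrowed buffer. If it's HEPES-buffered saline, the salt can easily grow polyplexes to 400 nm. Check the label, but make or find salt-free 10 to 20 mM HEPES at your usual pH anyway.

Then run these at your original volume, staggered so each gets 20 minutes:

- Start with the new buffer and everything else unchanged. If you get 120 nm, it was buffer or mixing, and you can go ahead.
- Try the new buffer with freshly dissolved polymer. If your fridge tube is an aqueous stock, it's a close second suspect, because DMAEA hydrolyses even in the cold and loses charge.
- Try the new buffer and fresh polymer with the old plasmid, if any remains. If only this works, the maxiprep is salty or misquantified. Recheck its concentration now and reprecipitate it later.

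Flicking mixes larger volumes less well, so pipette rapidly up and down as you add the polymer, and make two normal lots for your two plates. Zeta potential helps too if you have time, since a value near zero points to tired polymer or excess DNA.

Transfect with a fresh lot of whichever gives under about 150 nm and a PDI below 0.25. If nothing does by 2, use fresh polymer at N/P 15 to 20 with half the DNA concentration, and include a commercial reagent control.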